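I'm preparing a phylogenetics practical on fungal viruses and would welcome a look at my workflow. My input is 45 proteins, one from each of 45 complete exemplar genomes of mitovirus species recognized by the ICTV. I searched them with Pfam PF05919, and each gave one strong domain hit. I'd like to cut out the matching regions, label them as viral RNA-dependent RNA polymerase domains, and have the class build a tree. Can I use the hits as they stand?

Use the hits as they stand, and go on to the alignment. PF05919 can mislead when it is used to decide whether unknown proteins from cellular material are viral. Its source alignment has included reverse transcriptase relatives, so maturases and group II intron proteins can score well, and separate polymerase and reverse transcriptase profiles are then needed to sort the matches.

Your proteins all come from recognized mitovirus genomes, whose single protein is the viral polymerase. Their identity was settled before the search, and the input holds no cellular proteins to confuse with them. The profile is only locating a domain.

Save the search with the --domtblout option and extract each region by its envelope coordinates. Align the regions with MAFFT, check that the conserved catalytic motifs line up, and extend any boundary that cuts through one. Trim poorly aligned columns, then have the class infer a maximum-likelihood tree with bootstrap support. Put the accessions and Pfam release in the handout so that students can repeat the work.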